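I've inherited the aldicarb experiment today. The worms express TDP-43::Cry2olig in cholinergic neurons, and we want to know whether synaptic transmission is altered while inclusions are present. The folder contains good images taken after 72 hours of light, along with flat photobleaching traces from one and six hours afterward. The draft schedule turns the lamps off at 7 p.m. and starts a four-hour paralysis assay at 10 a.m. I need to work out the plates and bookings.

I should shift the 72 hours of light to end at 10 a.m., and measure how long the inclusions survive before accepting any delay. The assay would then finish four hours into darkness, inside the provisional six-hour limit. As drafted, it covers hours fifteen to nineteen.

Those flat traces cannot justify that wait. They only tell me that little material exchanges during a short recording. Inclusions like ours can be immobile at six hours and dissolve at around twelve, so by morning I might have mostly nuclear signal. That figure is rough, other groups' findings are mixed, and our expression level could change it. I need our own curve.

1. I'll prepare separate plates for 0, 1, 6, 12, 16 and 24 hours after switch-off. Reimaging the same worms with blue light could rebuild the clusters I'm trying to follow.
2. I'll include never-illuminated siblings of matching age and illuminated Cry2olig-only worms. The latter's clusters may still be sluggish at one hour after such long exposure, so I won't assume cell culture kinetics.
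3. I'll count inclusions along 20 micrometers of neurite, starting at the soma. With N as the illuminated mean and D as the dark mean, the fraction left is R(t) = [N(t) − D(t)] / [N(0) − D(0)].
4. If R falls, I'll look for intact neurons with mainly nuclear fluorescence, since losing neurites could also lower my counts.
5. I'll fit all four assay hours into the period when R stays near one, and image spare siblings at the start and finish.
6. I'll compare paralysis with the dark-reared fusion strain, which has neuronal damage of its own, and with the illuminated Cry2olig-only worms.

If we keep an overnight group, I'll label it as recovery. An abnormal aldicarb response there could be left over from earlier damage and would not show that inclusions remain.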